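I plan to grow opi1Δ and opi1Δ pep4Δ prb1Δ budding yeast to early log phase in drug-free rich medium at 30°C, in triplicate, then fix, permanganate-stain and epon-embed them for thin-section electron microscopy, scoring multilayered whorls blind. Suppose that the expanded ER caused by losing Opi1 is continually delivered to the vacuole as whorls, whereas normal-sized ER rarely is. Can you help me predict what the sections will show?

The number of whorls in a section depends on both delivery and destruction. Opi1 loss derepresses phospholipid synthesis and expands the ER, even in inositol-containing rich medium. Both strains should therefore deliver whorls, but with no drug present to impair the vacuole, the single mutant should digest them. Removing Pep4 and Prb1 also prevents proper activation of other hydrolases, including the lipase Atg15, so the membranes themselves should persist.

One concern is that protease deficiency alone could produce the accumulation. It preserves whatever arrives, so basal delivery would have to approach that from expanded ER to explain the result. The supposition that normal ER is rarely delivered excludes this. Early log growth in rich medium also keeps starvation autophagy low and dilutes old contents. Any autophagic bodies should look like single-membrane vesicles containing cytoplasm, readily distinguished from concentric stacks.

Preparation is the other concern. Prolonged washing of live cells could start a starvation response, but prompt fixation avoids it. Aldehyde fixation can allow lipids to rearrange into myelin-like figures, permanganate obscures ribosomes and darkens vacuolar contents, and dehydration and epon extract some lipid. However, permanganate stabilises and outlines membranes well, and both strains receive the same treatment. These effects could alter counts modestly but are unlikely to create or erase a large difference.

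The sections should therefore show expanded ER in both strains, with few vacuolar whorls in opi1Δ and clearly more in opi1Δ pep4Δ prb1Δ, where they should appear as multilayered membranes within the lumen. Many triple-mutant profiles will still lack one, because a thin section samples little of the vacuole. Scarcity in opi1Δ would reflect rapid turnover. A pep4Δ prb1Δ strain with intact OPI1 should show few whorls, and including it would demonstrate the dependence on ER expansion that is currently assumed.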